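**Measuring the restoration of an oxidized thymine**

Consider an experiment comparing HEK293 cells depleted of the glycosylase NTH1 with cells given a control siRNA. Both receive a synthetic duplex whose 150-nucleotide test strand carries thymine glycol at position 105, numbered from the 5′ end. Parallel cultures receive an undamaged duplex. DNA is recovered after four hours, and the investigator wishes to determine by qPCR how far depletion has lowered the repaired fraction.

Sensitivity depends chiefly on the primer's endpoint and the polymerase. Thymine glycol blocks synthesis incompletely, so a primer ending several bases early produces a background that can conceal residual repair. The primer should instead cover position 105 with an A and terminate opposite 104. With non-proofreading Taq, damaged strands then trail intact ones by approximately five to six cycles. Proofreading enzymes reduce this to about one, possibly by trimming the primer.

Evidence for this optimum is limited to one sequence context. Primers ending opposite 106 through 103 should therefore be screened on pure templates for separation and efficient control amplification.

The complementary strand must be unable to amplify, which is arranged by blocking its 3′ end and omitting the other primer's site. Input is titrated from 1 attomole to 1 femtomole, and ten touchdown cycles from 64 to 60 °C precede thirty at 60 °C.

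Each test Ct is normalized to a lesion-free amplicon on the same strand, giving ΔCt. Apparent repair is f = 2^(−[ΔCt(sample) − ΔCt(undamaged)]), and corrected repair is (f − b)/(1 − b), where b is the value for untreated damaged substrate. Depleted and control cells should be compared at the same passage.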